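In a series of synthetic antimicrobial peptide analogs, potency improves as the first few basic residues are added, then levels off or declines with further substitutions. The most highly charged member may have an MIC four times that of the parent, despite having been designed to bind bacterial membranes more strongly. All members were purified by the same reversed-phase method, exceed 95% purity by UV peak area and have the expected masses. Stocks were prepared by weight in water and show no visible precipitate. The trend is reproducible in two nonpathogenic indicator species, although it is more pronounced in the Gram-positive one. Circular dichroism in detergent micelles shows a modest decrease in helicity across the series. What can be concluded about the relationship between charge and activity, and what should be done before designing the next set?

The data show that potency per weight of powder peaks at intermediate charge in this series, but not that excess charge causes the decline. A plateau is common, but these substitutions change several things together.

The likeliest explanation is that the added basic residues reduce hydrophobicity or disrupt the amphipathic helix, so the peptides bind but insert less well. Highly cationic peptides may also be retained by teichoic acids, which would fit the stronger Gram-positive effect, although two species cannot establish that.

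There is also a systematic dosing error. Assuming purification in trifluoroacetic acid, each basic residue brings roughly one counterion, adding 114 Da that neither UV purity nor the expected mass reveals. The most charged stocks therefore contain the least peptide. This might account for a 10 to 30% difference across the series, which could shift an MIC by one dilution but would not explain a true fourfold loss. It could, however, explain the entire modest decrease in helicity, because calculated helicity depends on concentration. Beyond adding weight, trifluoroacetate paired with basic residues can raise the MICs of some strongly cationic peptides, though yours may be unaffected.

Before designing anything, quantify the stocks by amino acid analysis, or A280 if they contain Trp or Tyr, and recalculate the CD and molar MICs. Repeat the MICs for the parent, best and most charged analogs using finer dilution steps, as fourfold is only two standard wells. Use polypropylene plates to limit adsorption. Convert a portion of each to the chloride salt by freeze-drying at least three times from 2 mM HCl, then dissolve in water, requantify and test both salts side by side at matched molar concentrations. If they differ consistently, exchange every analog identically and reassess the trend.

If the decline survives, compare those three by CD and dye leakage in anionic liposomes, which model membranes better than micelles. Reduced leakage points to poorer membrane disruption, so restore hydrophobicity or helicity. Preserved leakage suggests cell wall trapping, binding to medium components or proteolysis, and LC-MS of culture supernatant will reveal degradation.

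Build the next set around the best analog, varying charge only on the polar face and including pairs with equal charge but different placement. Measure hemolysis too, since a less potent analog may be more selective.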